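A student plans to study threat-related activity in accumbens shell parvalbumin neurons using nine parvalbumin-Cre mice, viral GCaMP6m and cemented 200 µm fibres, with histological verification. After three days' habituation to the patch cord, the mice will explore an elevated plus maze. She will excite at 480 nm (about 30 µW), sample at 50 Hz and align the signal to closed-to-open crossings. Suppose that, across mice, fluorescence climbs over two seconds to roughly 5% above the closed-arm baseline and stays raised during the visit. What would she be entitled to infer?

Let's start with what the detector sees, which is all the green light coming up the fibre: GCaMP emission, autofluorescence and any stray room light. What would we record if these neurons ignored the open arms entirely?

We might see movement, since bending the cord or shifting the brain changes light collection, and she has no reference channel to show it. With cemented fibres, though, we would mostly expect brief deflections tied to steps and head turns, varying in sign between implants. To explain this result, movement must produce a smooth 5% rise in the same direction across mice and hold it throughout the visit. That is a poor fit.

We might also see blood absorbing the light, which does change over seconds. But increased local blood volume usually dims the signal, so we would need sustained constriction or a substantial oxygenation shift. That could alter the amplitude, though it is a less likely source of the whole rise.

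Finally, open arms are brighter, and parvalbumin cells are sparse, so the baseline may be dim. Very little green room light reaches a tip roughly four millimetres deep, leaving an exposed connector as the main route. With an opaque sleeve and ordinary dim maze lighting, we would expect much less than 5%. Moving the connected assembly between arms with the excitation off would check this in minutes.

So we would read this as most likely a real rise in the population calcium signal of shell parvalbumin neurons during open-arm exploration. A 405 nm reference or GFP-only mice would tighten the estimate of its size. She can describe the activity as associated with an anxiogenic setting and consistent with a threat response. She cannot yet say that it encodes threat specifically, as opposed to arousal or altered locomotion, or that it causes avoidance.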